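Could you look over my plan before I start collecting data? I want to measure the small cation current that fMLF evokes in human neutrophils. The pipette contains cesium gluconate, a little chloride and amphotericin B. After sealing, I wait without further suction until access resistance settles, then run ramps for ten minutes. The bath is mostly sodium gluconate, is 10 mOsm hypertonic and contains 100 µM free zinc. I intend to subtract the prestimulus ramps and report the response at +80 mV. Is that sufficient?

A hasty verdict would label your outward current as contaminated by anions and add NPPB, possibly distorting the very response you want. That concern belongs to ruptured-patch recordings. There, dialysis activates LRRC8A channels even in a mildly hypertonic bath, and gluconate passes through them well enough to matter. You gain access through amphotericin and leave the membrane patch in place. Under those conditions the anion current stays essentially absent, so go ahead without an anion blocker.

1. Make fresh amphotericin solution and protect it from light. Fill the very tip with antibiotic-free solution to help sealing.
2. Keep your bath recipe, including the zinc that suppresses proton current. Calculate both zinc and calcium as free ions, since gluconate binds a share of each.
3. Seal and wait for stable access, as you already do. Log resistance and capacitance throughout. Discard any cell whose access resistance drops abruptly, because its patch has probably ruptured.
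4. Correct voltages for the junction potential, and collect at least a minute of steady baseline ramps. Leave out cells that are already activated, as the NADPH oxidase sometimes starts spontaneously in this configuration.
5. Apply fMLF at a fixed time and continue the same ramps. Interleave cells given vehicle alone to reveal drift or perfusion artifacts.
6. Average the baseline ramps and subtract them from those in a response window chosen beforehand. Inspect the whole difference curve, bearing in mind that fMLF also stimulates the oxidase, whose electron current can add a small inward component.
7. Read the difference at +80 mV, normalize it to capacitance and summarize by donor.

Your question does not require a chelator or messenger to enter from the pipette, so you have no reason to break in. The subtraction you proposed is an appropriate analysis.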